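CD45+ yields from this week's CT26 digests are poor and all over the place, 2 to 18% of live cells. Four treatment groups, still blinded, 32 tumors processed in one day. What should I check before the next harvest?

My best bet is processing time, since 32 tumors in one day usually means some sit for hours or overdigest. Plot CD45 percentage and viability against processing order, operator and tumor weight, all of which you can do blinded. A decline with order points to handling. Next time, use batches of about eight, with a colleague balancing the coded groups across them, and hold tissue in cold medium.

Uneven digestion comes next, especially if chunks remained on the strainers. Mince up to 300 mg into 1 to 2 mm pieces and digest in 5 mL RPMI with 1 mg/mL collagenase IV and 0.1 mg/mL DNase I, shaking for 30 to 40 minutes at 37°C. Quench with cold buffer containing serum and EDTA. If the largest tumors gave the lowest values, suspect necrosis and harvest at around 300 to 600 mm³.

Then check staining and gating. Debris and unlysed red cells fall into the live gate and dilute the percentage, so backgate the CD45-negative events and lyse red cells if needed. Dim CD45 in the densest samples suggests too little antibody. Stain a fixed two million cells with Fc block and titrated antibody, and add counting beads to get cells per milligram.

Before the real harvest, mince and split two spare tumors, processing half immediately and half after your longest delay. Include spleen with and without enzymes to reveal digestion damage. If timing matters and you can't get extra hands, harvest over two days with every group represented on each. CD45 bead enrichment is a fallback for phenotyping, provided you measure frequency beforehand.

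Some of the spread could be a real treatment effect, so fix your gates and exclusion criteria before unblinding.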